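Staining for the surface protein CD115 is meant to pick out macrophages among cells washed from a mouse's abdominal cavity. Yet some apparent dendritic cells, a different immune lineage, carry it too. Unless another stain divides them, they are entered in the macrophage column.

Inflamed mouse skin poses a similar difficulty. Late-arriving cells that bear a neutrophil marker can also display several macrophage markers, although they probably have a separate origin. Macrophages may then get the credit for their work. In each tissue, the stain is accurate but has more owners than its name suggests.

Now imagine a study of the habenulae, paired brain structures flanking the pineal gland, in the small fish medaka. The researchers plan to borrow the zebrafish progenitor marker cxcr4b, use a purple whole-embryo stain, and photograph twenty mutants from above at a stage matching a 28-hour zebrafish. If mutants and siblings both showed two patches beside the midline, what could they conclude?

As with CD115, the label would be supplying the cells' identity in a place where its exclusivity is untested. And as in skin, a second population could make the first seem more abundant than it is. Here that could mean declaring progenitors normal when there are none.

Zebrafish offer a specific suspect. At 28 hours after fertilisation, their paired cxcr4b patches are mainly pineal projection neurons, which can persist in mutants lacking habenular progenitors. Normal habenular signal is then at most a few cells on the left. The remedy there is to score cxcr4b at about 36 hours, separately from the pineal, and confirm with the neuronal marker brn3a at 48.

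Whether medaka does likewise needs checking, and its timetable will differ. For now, the researchers could report preserved expression in the region, with progenitor formation undetermined. To go further, they should stain normal embryos at successive stages, outline the pineal in optical sections, and find when expression beside it becomes dependable. They should score mutants then, and confirm later with brn3a.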